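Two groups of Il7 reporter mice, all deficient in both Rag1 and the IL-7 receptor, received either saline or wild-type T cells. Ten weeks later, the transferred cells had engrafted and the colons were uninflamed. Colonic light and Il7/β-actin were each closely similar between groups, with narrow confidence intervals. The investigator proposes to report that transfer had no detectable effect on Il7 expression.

**When can these assays diverge?**
In receptor-competent lymphopenic hosts, T cells consume IL-7, reversing epithelial hyperplasia and apparently lifting receptor-dependent Il7 repression. Light falls, yet Il7/β-actin can rise because normalization largely cancels the cell loss. Findings vary between laboratories, so check crypt histology when using such hosts.

**Does that apply here?**
No. These hosts lack the receptor, so they have neither IL-7-driven hyperplasia to reverse nor feedback to release.

**What should the report say?**
It should state, as proposed, that expression did not detectably change, and give the intervals.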